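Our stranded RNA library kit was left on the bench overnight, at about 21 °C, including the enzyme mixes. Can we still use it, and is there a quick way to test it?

It may well still work, since many library enzymes survive a night at 21 °C, but test it before committing valuable samples. Buffers, adapters and primers should be fine. The reverse transcriptase and other enzyme mixes are the main risk, and any actinomycin D in the first-strand reagents is light sensitive. Return everything to its labeled storage temperature, keeping beads out of the freezer, and mark the box. It's also worth asking the manufacturer, who may have stability data for that exposure.

The quickest meaningful test is to make two libraries from a good RNA that has worked before, at the lowest input you plan to use. Run the same RNA with a properly stored kit alongside if you can borrow a couple of reactions, or compare with your previous records. Keep the usual PCR cycle number, because extra cycles hide lost activity. This takes about a day.

Measure yield by Qubit or, better, library qPCR, and run a Bioanalyzer or TapeStation trace. I'd accept a yield within about twofold of normal, with the usual size distribution and no increase in adapter dimer, typically around 120 to 150 bp. Low yield with more dimer suggests that cDNA synthesis or a later enzymatic step has suffered.

A good trace doesn't prove strand specificity, so if possible spike the test libraries into someone's run for about a million reads each. RSeQC's infer_experiment.py should show your usual strandedness, normally above 90 to 95% of assignable reads in the expected orientation.

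If it passes, use the kit soon, and avoid preparing one experimental group with it and another with a fresh kit. If it fails, replace the enzyme modules or the kit, keeping the indexes. For irreplaceable or very low input RNA, I'd use fresh reagents regardless and save this kit for routine samples.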